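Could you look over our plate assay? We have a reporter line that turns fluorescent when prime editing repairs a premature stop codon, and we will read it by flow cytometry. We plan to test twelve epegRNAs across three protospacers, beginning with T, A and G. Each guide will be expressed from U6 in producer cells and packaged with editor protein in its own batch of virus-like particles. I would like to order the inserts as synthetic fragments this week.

Standard practice would put an additional G before the T and A spacers, which could handicap those guides before they reach your plate. Whatever the readout, particles supply only a short pulse of editor. The overhang probably weakens already limited epegRNA loading, and can lower editing about three- to fivefold at susceptible sites.

Specify every spacer as 20 nucleotides. Use the G-start protospacer unchanged. Order the other two with their native first bases, and ideally also with G replacing position one. Inspect each promoter junction so that no additional G slips in.

Choose one 3′ extension for each of those two sites and compare the native, substituted and 21-nucleotide forms. Prepare and concentrate the particles together, equalize them by capsid ELISA, and run replicate dilutions. After about three days, compare fluorescent fractions where the response is still climbing, and confirm indel-free correction by sequencing.

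Neither short form is a guaranteed winner, since the evidence spans few sequences. Carry the better one at each site into the full panel.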